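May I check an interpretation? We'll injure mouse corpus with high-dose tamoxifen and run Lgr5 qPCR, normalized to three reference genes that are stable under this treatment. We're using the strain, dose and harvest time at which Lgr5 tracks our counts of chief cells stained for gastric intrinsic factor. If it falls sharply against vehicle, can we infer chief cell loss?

Most people would query normalization in damaged tissue, but your stable references cover that.

The subtler issue is letting one signal represent a population when others might produce it. In plumbing, for instance, other bacteria can trigger a Legionella culture test and inflate the count. After three daily diphtheria toxin doses in Lgr5-DTR mice, survivors probably raise Lgr5, and the expected fall can disappear. Reports are mixed, so users of that model should check against stained chief cells.

For this to mislead, however, transcript and cell number must part company. Bulk Lgr5 can fall after tamoxifen, and independent counts show that it follows the cells under your exact conditions. Run the qPCR as planned, and read a sharp fall as chief cell loss.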